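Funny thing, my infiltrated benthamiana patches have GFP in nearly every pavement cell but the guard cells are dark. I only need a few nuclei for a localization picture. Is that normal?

Yes, that's completely normal. Agrobacterium readily transforms pavement and mesophyll cells after infiltration but rarely transforms guard cells. Mature guard cells also lack functional plasmodesmata, so GFP can't move in from their neighbors. Pavement cell nuclei are the standard choice for this picture, so you can use the leaves you have.

- Image two to three days after infiltration. Cut a piece away from the syringe mark and mount it in water with the lower surface toward the coverslip. Infiltrating it with water first removes air and sharpens the image.
- Choose moderately bright cells, since heavy overexpression can distort localization. Excite at 488 nm, collect at about 500 to 540 nm, and keep the nucleus below saturation.
- Take a short z-stack at roughly 1 micron steps with a brightfield image, because the vacuole often pushes the nucleus against the wall.
- If you need to confirm that the spots are nuclei, infiltrate DAPI at a few micrograms per milliliter about 15 to 30 minutes beforehand, or include a red nuclear marker next time.

Free GFP enters nuclei by itself, so if you're claiming nuclear localization for a fusion, show a free GFP control and check that the fusion is intact on a western. Look over two or three leaves to make sure the nuclei you photograph are typical.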